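This entry is for [35S]Met/Cys pulse-chase experiments that measure transport as loss of a precursor, such as full-length variant surface glycoprotein (VSG) in procyclic Trypanosoma brucei. In procyclic Sec23/24 RNAi lines expressing VSG117, the usual chase by tenfold dilution into complete medium leaves the labeled VSG signal rising for about the first 30 minutes. The rise masks early loss of full-length protein, making transport look slower than it is.

Translation probably keeps incorporating label after dilution. One possible source is a lingering pool of labeled aminoacyl-tRNA. However, aminoacyl-tRNA normally turns over within seconds, and free labeled Met/Cys, retained in cells or still taken up from the medium, would fit the timing better.

In such lines, add cycloheximide at the start of the chase to both control and silenced cultures. This removes the early masking and allows half-times to be fitted. The usual final concentration for blocking translation is 10–100 µg/mL.

One way to run the assay is to preincubate cells at 10⁸/mL in Met/Cys-free medium for 15 minutes at 27°C, then pulse for 15 minutes with 200 µCi/mL label. Dilute tenfold into complete medium with cycloheximide and chase for 4 hours. Immunoprecipitate VSG from both cells and medium to follow full-length loss and fragment release. Include early samples to confirm that their combined signal does not rise at your dose.

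Endogenous secretory proteins can show the same early rise in these lines, so use the drug for them too. Dilution alone can be sufficient in other procyclic lines, even for VSG. Blocking translation could itself alter trafficking, so check before extending the drug to other systems, such as bloodstream forms or lines expressing other VSGs.

To check, split one pulse into chases with dilution alone, dilution plus cycloheximide, and washout with excess unlabeled Met/Cys. Measure TCA-precipitable counts and total reporter signal (cells plus medium) at 0, 10, 20, 30 and 60 minutes, and compare later decay rates for drug effects. Keep dilution alone if nothing rises, and otherwise use a treatment that stops the rise without altering later decay.

By default, run this check in an unfamiliar system, and include cycloheximide from the first experiment in VSG-expressing procyclic Sec23/24 RNAi lines.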